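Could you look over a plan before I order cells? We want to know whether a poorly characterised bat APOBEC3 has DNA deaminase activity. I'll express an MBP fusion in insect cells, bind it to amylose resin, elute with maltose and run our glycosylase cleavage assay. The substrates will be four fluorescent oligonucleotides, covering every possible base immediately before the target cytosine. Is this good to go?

Most people would ask whether you might miss the enzyme's preferred neighbouring base, but your four substrates cover that.

I would look instead at the assumption that a protein comes off its support as functional as it went on. Some unstable enzymes don't, and then the assay reports on the purification. Should your maltose step do that, four empty product lanes could persuade you that the bat protein is no deaminase.

A relative gives grounds for caution. Human APOBEC3H haplotype I, made in insect cells with a GST tag, can work on glutathione beads and show nothing after elution. The reason is unknown, and your protein and resin both differ, so this is only a possibility to test.

Split your freshly washed resin. Assay half immediately as a 50% slurry in reaction buffer, starting with 18 µL plus 2 µL of 1 µM substrate for two hours at 37°C, with mixing. Elute the other half and test a matched amount of protein. Include beads carrying a catalytic mutant, which should give no product. If only the bound wild type works, continue on beads, and don't count the silent eluate against the enzyme.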